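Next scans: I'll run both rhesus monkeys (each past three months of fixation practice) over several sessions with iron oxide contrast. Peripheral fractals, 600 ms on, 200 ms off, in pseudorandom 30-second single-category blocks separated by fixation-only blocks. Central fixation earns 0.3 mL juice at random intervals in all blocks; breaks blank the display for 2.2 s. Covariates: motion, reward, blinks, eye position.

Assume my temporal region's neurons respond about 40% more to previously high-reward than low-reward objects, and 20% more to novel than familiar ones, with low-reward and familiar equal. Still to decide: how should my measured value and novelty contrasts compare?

Both contrasts should show activation, with high minus low reward roughly twice the size of novel minus familiar. Low-reward and familiar objects give the same reference response, so I'm comparing increments of 0.4 and 0.2 on one scale, in the same tissue with the same timing. The ratio will be approximate because blood volume doesn't follow firing exactly. Iron oxide makes activation darken the image, so I'll flip the sign.

Could valuable or novel fractals pull the eyes away and create these differences through lost viewing time or juice? That would take frequent breaks concentrated in particular blocks. These monkeys have over three months of practice, fixation pays the same in every block, and looking away only blanks the display, so breaks should be few. Reward, blink and eye-position covariates will absorb much of the remaining difference, leaving little to compete with a response sustained for 30 seconds.

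I'll run the scans as planned and expect a value-to-novelty ratio near 2:1 in each monkey.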